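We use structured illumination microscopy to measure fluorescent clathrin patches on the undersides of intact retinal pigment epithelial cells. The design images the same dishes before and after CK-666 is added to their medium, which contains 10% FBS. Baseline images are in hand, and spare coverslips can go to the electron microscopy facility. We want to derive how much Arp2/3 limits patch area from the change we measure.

The measured change combines the effect of branching actually lost with effects of medium and time. In 2–10% serum, much branching survives CK-666, shrinking the first term. Therefore use 0.1% serum for about 18 hours, followed by 200 µM drug for 4 hours in 0.1%.

Starvation itself enlarges lattices, so subtract identically starved vehicle dishes:

Effect = area change with drug − area change with DMSO.

This reflects Arp2/3's role only if branches disappear, which clathrin fluorescence cannot show. Score platinum replicas of parallel coverslips, requiring branches in controls and none at most treated lattices.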